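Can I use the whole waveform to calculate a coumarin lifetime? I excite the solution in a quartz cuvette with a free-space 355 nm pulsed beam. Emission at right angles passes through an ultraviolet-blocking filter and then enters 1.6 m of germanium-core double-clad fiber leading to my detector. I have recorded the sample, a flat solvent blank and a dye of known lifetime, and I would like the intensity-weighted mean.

Your blocking filter sits ahead of the fiber, so the fiber carries only emission and receives essentially no ultraviolet light. You can use the whole pulse as usual.

Fiber fluorescence becomes a problem when a germanium-core fiber also delivers the 355 nm excitation. With a cladding launch, it produces an early burst, mainly at the input end, and sample emission returns about 16 ns later through a 1.6 m probe. Including that burst shortens the calculated lifetime, so it has to be gated out. Your arrangement generates no such burst, and there is no reason to look for a valley or add fiber.

Subtract the constant baseline measured before the pulse. Calculate the centroid, ΣtI(t)/ΣI(t), where I is the signal at time t, including the entire rise and five to seven lifetimes of decay. Do the same for your reference dye, recorded with identical settings, and subtract its known lifetime to obtain the instrument delay t₀. Your coumarin's centroid minus t₀ is the mean lifetime you want.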